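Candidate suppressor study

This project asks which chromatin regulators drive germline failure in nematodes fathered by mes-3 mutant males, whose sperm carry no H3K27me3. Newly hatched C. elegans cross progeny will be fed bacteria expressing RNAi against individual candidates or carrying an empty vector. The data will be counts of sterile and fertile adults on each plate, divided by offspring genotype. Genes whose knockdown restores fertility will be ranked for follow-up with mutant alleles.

Most people would begin with fog-2 females at 20 °C, because they are easy to collect in bulk. That could leave nothing to suppress. The sterility reportedly arises when mothers carry both one mutant mes-3 copy and homozygous fem-2(ts), making the feminizing allele part of the assay.

Both parents will therefore come from mes-3(bn35)/hT2-GFP; fem-2(b245ts). Mothers will be the fluorescent, verified non-selfing daughters of L4s transferred to 24 °C. Nonfluorescent males grown at 15 °C will supply unmarked sperm, and fluorescent brothers will supply marked sperm. Mating and RNAi feeding will take place at 15 °C.

A batch qualifies only if empty-vector plates show mostly sterile offspring from unmarked sperm, heterozygotes included, and largely fertile marked controls. Unexpected fertility will prompt an audit of mothers and incubators before any claim of zygotic compensation. We will also run the cross on ordinary food to check for a diet effect.

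Candidates will be ranked within genotype by their mean reduction in sterility against empty vector over at least three independent batches. The sensitization is unexplained and thinly documented, so hits will be claimed only for this background and temperature schedule.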